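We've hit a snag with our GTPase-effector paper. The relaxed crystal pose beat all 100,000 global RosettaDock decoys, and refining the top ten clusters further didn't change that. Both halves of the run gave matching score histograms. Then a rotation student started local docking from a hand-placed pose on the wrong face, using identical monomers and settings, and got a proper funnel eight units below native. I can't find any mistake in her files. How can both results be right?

Both can be right because your global search probably never found her minimum. It showed that native beat everything you sampled, whereas she has shown that the score function prefers something else. Each short search stays near its random start, and refinement only captures poses within about 3 to 4 Å interface RMSD of a funnel, so even 100,000 decoys can miss one. The native starts inside its own. Matching histograms only show that the bulk of the distribution converged, and refining ten clusters only explores sites you already had.

I would check three things, in this order:

- Give native the same local docking, with the same prepacking and decoy count, and compare interface scores as well as totals. Relaxation alone may have left it short of its own minimum. If the gap closes, unequal refinement explains the reversal. If it persists, you have a real scoring failure, unless fixed backbones leave native with clashes.
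- Search your global decoys for poses within about 5 to 10 Å ligand RMSD of hers. If there are none, the search or its filters missed the site. If they are present but score poorly, they needed more refinement than your selection allowed.
- Inspect her interface by energy term, buried area and unsatisfied polar groups. It may exploit a surface exposed by truncation, missing loops, or omitted nucleotide or magnesium. If so, restore what is missing and repeat both local runs.

To see how widespread the problem is, run low-resolution replica-exchange docking in RosettaScripts, which lets fairly rigid partners repeatedly unbind and try new sites. Use four independent runs at three temperatures, spanning mostly bound to mostly unbound. Discard the hottest level and poses with interchain scores above +10, then refine all the rest exactly as for native, because centroid ranking is unreliable. Diverse starts from an independent method such as ClusPro are a cheap complement. Independent recovery of the same deep minima is a much better convergence test than matching histograms, though a native win remains provisional.

For the paper, drop any claim that native is the global minimum unless it survives these checks and the wider search, and report her funnel. A better Rosetta score does not overturn the crystal structure or establish a second binding site. If the gap remains, support the native interface with mutagenesis or switch-region dependence, and describe your docking as recovering a local native funnel, provided the first check shows one.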